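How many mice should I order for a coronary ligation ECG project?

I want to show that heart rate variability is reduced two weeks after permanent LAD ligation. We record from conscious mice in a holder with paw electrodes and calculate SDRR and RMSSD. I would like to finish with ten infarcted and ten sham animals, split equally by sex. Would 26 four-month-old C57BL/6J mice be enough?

Buy C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, instead. In a holder, C57BL/6 mice have so little variability that a large infarct may leave both readouts unchanged. Hybrids begin with three to four times as much and lose around 60–80% of it. Expect roughly half to die after ligation, so allow 13 males and ten females, plus shams. The evidence is thin and other labs' results are mixed, so first record ten minutes from a few mice of each background in your holder. Confirm a severalfold gap, then use the spread to check that ten survivors could detect a smaller fall.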